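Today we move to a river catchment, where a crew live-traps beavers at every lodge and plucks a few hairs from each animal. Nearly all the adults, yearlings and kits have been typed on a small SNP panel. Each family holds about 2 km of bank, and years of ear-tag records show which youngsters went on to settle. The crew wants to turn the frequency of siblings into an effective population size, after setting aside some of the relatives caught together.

It is tempting to clear out close kin along an entire tributary. Fewer siblings, you reason, can only push the estimate up. But when almost everyone has been caught, that also discards brothers and sisters breeding in neighbouring lodges, and it shrinks your sample. The estimate can actually fall. In wolves the loss can approach a half, though the evidence is slight and the mechanism unproven, so check it for beavers.

Thin first-degree pairs only within one territory, here 2 km of bank. Estimate Ne for each generation, then repeat at 1 and 5 km, noting how many animals remain. Draw random samples of those same sizes to see whether numbers alone explain any drop.

Now bring out the ear-tag records and calculate Ne = (kN − 1)/(k − 1 + V/k). N is the number of territorial adults. Using only completed lives, k is the mean number of offspring that won territories, and V is its variance. Choose the distance that tracks this value over time.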